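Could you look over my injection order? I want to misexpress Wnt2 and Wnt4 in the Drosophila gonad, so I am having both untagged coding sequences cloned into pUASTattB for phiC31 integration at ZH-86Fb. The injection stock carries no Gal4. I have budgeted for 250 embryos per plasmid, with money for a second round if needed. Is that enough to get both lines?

Change the vector first. Specify an attB UAS backbone with gypsy insulators flanking the cassette, and confirm both on the map. In pUASTattB, these untagged Wnts can kill injected animals without Gal4, probably because the hsp70 promoter leaks. Extra embryos, diluted DNA and cooler rearing may all fail where an insulated backbone can give lines.

Labs' results are mixed, and untagged Wg has sometimes worked in pUASTattB, so check your constructs beside a harmless control. If only the Wnt batches die as larvae or pupae, spend your reserve on redesign.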